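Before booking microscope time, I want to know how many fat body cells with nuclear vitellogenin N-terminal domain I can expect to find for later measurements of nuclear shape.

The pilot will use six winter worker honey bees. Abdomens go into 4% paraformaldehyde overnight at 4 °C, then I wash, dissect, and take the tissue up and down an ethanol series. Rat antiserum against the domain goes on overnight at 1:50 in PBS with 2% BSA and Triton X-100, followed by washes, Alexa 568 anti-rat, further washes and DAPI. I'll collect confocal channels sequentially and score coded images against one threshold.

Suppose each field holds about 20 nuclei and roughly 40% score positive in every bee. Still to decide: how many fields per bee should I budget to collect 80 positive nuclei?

At 20 nuclei per field and 40% positive, each field gives about 8 positive nuclei, so 10 fields give 80 on average.

Could some of those be Alexa 568 anti-rat sticking directly to the fixed tissue? To affect the count, it would have to survive 2% BSA, detergent and washing, and be bright enough inside the DAPI outline to cross the threshold. Secondary background is usually faint and diffuse, and confocal sectioning keeps most cytoplasmic haze out of the nuclear measurement. A piece of tissue stained without primary will show that level when I set the threshold. The 40% is also already the fraction that scores positive, so background gives me no reason to alter the yield.

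What does affect the booking is ordinary sampling variation. Ten fields contain about 200 nuclei, and if they score independently, the positive count will have a standard deviation of roughly 7. About half the bees would therefore fall a little short of 80. Twelve fields give about 96 positives with a standard deviation of roughly 8, which should nearly always be enough. I'll use non-overlapping fields spread across each preparation and stop after the field that completes the count.

The expected requirement is **10 fields per bee for 80 positive nuclei each**, or 60 fields and about 480 positives across the six bees. I'll book time for 12 per bee to leave a margin.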